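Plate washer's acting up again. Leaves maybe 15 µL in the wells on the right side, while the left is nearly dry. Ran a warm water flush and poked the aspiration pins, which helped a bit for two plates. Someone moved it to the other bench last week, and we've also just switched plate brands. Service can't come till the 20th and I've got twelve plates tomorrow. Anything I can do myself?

Yes, this is probably fixable today. My bet is that the move left the washer or its manifold tilted, with a partial clog as runner-up since cleaning helped briefly. The new plates could contribute, but a different well depth alone should affect both sides.

Run a spare plate with wash buffer after each step:

1. Check the level of the plate carrier and adjust the feet. With the power off, reseat the carrier and manifold, and check that the pin tips sit parallel to the plate. A smooth gradient of leftover liquid suggests tilt, while particular wet wells suggest blocked pins. If the same eight pins travel across the whole plate, tilt is much likelier than a clog.
2. Try an old-brand plate. If it empties evenly, see whether the new skirt rides up on the carrier's right edge. Then copy your program and lower the aspiration height in 0.1 to 0.2 mm steps, stopping before the pins touch bottom.
3. Look for vacuum lost in the move. Tighten the waste cap, reseat and unkink the tubing, and replace the inline filter if it's wet.
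4. Clean the manifold more thoroughly, since poking can push debris inside, only for it to return. Soak it in warm water with a manual-approved detergent for an hour, clear the pins and flush well, opening any cleanout plugs. Refill with filtered buffer.
5. Add a second or crosswise final aspiration and slow the descent.

Run four or five dummy plates before trusting it, since the last fix only survived two. Aim for about 2 to 5 µL left per well, evenly across the plate.

If it's still uneven, wash all twelve by hand. Use a multichannel for four washes of 300 µL, flicking out each time and tapping firmly on paper towels after the last. Stagger the plates by five to ten minutes so incubation times match and none dries out.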